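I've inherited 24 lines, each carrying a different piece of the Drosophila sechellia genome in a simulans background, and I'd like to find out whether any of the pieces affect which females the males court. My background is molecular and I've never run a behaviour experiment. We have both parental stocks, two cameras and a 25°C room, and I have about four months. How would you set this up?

I'd film single males with one female at a time, testing each line against simulans females and, if a pilot supports it, F1 hybrid females. Simulans males largely avoid sechellia females because of their cuticular pheromone, 7,11-heptacosadiene. One piece may shift preference without overcoming that rejection, leaving every line at zero. F1 females carry the pheromone but should be less off-putting.

Cross simulans virgins to sechellia males now for F1s. Spend three weeks practising on the parents while expanding the lines and confirming their introgressions by PCR. Rear everything uncrowded at 25°C on a 12:12 light cycle. Collect virgins within six hours of eclosion and age them four to five days, males singly and females in tens. Start extra sechellia cultures, since they breed poorly.

Test in the first three hours after lights on, at 50 to 60% humidity and in even white light, which simulans needs to court well. Give each camera a plate of 12 chambers, about 15 mm wide and 3 mm deep. Load by aspirator without anaesthesia and film for 15 minutes. Wash plates with unscented detergent between runs to remove pheromones.

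Once most simulans males court their own females, pilot both parents and a few lines with all three female types. If the lines court sechellia females appreciably, use those. Otherwise use F1s, checking that simulans males court them sometimes but clearly disfavour them, while sechellia males prefer them to simulans females.

Aim for 20 males per line with each of your two female types, about 1,200 trials with controls, enough to shortlist large effects. Two runs each morning will take five to six weeks. Spread each line across days and rearing vials, randomise chambers, and include both parents daily.

Score blind in BORIS, recording whether he courts, his latency, and the fraction of time spent following, extending a wing or attempting copulation before mating. Keep up as you go, because scoring takes longer than filming. Introgressions can change overall eagerness, so take the difference between female types within each line. Compare that with the other lines and the simulans parent using the line by female type interaction, with day as a random effect and correction for 24 comparisons.

Keep the last six weeks for retesting the best candidates with about 80 fresh males per female type. Add choice trials with both females then, as they can reveal subtler preferences but are harder to score.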